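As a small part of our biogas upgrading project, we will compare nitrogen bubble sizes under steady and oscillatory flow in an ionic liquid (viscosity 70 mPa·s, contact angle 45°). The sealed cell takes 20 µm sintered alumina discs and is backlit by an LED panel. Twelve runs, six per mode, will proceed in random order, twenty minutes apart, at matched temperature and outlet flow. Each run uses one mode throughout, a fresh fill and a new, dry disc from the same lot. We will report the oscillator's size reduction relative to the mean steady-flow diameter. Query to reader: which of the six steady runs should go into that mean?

The steady-flow mean is the yardstick for the whole comparison, so we need to ask whether any run starts from a different physical state than the others.

With a porous sparger, the main concern is its history. A liquid with a 45° contact angle wicks into alumina, and gas then reopens only some of the flooded pores. On a reused disc, oscillation could change which pores are open and so alter the next steady run. Here, though, every run gets a new, dry disc and uses one mode throughout. Wetting will still occur, but it starts from the same condition each time, and no run inherits another's open pores.

The liquid could also carry a memory. At 70 mPa·s, very small bubbles rise slowly enough that twenty minutes might not clear them. A fresh fill removes that concern, along with any accumulated contamination. Ionic liquids can absorb water, and their viscosity is sensitive to warmth, but the cell is sealed, temperature is matched and an LED panel adds little heat. The first run therefore has no special claim to be cleaner than the last.

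Discs will differ somewhat, even within one lot, and one with a few larger pores may give an unusual diameter. That is real variation to which both modes are exposed, and dropping such a run would understate it. Random order guards against slow drift favouring either mode, while matching the outlet flow ensures that gas vented by the oscillator cannot masquerade as a size benefit.

Put all six steady runs into the mean, giving each run's mean diameter equal weight, wherever it fell in the sequence. I am confident that this design gives a fair baseline as it stands.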